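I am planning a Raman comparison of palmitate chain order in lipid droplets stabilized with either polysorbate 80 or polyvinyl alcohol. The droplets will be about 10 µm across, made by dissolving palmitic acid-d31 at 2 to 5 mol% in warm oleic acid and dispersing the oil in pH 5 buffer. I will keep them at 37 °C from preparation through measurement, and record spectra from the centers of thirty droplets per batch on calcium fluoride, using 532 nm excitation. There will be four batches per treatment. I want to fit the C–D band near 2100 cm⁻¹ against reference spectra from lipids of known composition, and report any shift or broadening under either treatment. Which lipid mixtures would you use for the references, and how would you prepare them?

Our natural starting point is palmitic acid-d31 in bulk oleic acid, so let's ask whether a difference from that would really mean a change in order.

Could the palmitate crystallize? At 2 to 5 mol% it should stay dissolved at 37 °C, and we never cool it. Ionization should be slight at pH 5, and neither stabilizer has a band near 2100 cm⁻¹. Our droplets will contain some water, though, so dry references could differ through solvation alone. Polysorbate might also enter the oil or extract fatty acid, changing the band through composition.

Neat solid palmitic acid-d31 is tempting as an ordered standard, but neighboring deuterated chains couple vibrationally, so we would confuse isotope concentration with order. We need the label equally dilute in that reference.

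Could we miss real ordering? Easily, because the stabilizers act mainly within nanometers of the surface, and our focus is about 5 µm away. Identical center spectra would say almost nothing about the interface.

So we should make liquid references at 2, 3.5 and 5 mol% in the same oleic acid lot, including the exact droplet loading. We weigh the components, warm under nitrogen until clear, equilibrate against pH 5 buffer at 37 °C, and sample the clear oil, with unlabeled oil as background. For the ordered endpoint, we co-melt the same label fractions in ordinary palmitic acid at about 70 °C and cool slowly to 37 °C. We measure everything on calcium fluoride with identical optics, fitting position and width and treating the four batches as our replicates.

As one precaution, we also equilibrate bulk oil with each stabilizer solution at the emulsion's oil-to-water ratio, since a shift reproduced there would point to composition.

We can be fairly confident that both treatments will match the liquid references, and we should report that as no detectable change in the droplet cores.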